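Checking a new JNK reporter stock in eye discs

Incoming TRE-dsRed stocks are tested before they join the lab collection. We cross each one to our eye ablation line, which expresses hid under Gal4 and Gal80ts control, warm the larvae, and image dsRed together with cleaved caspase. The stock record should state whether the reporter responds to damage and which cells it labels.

TRE-dsRed must be transcribed and translated in cells that are being dismantled. Its signal arrives hours after caspase activation and may be lost late in death, so a good stock can fail a badly timed test.

1. Rear at 18 °C and start with 6 h at 30 °C. In wing discs, this pulse plus 6 h of recovery reveals puc-lacZ in dying and surviving cells, whereas 16 h plus recovery labels mainly survivors.
2. Dissect after 0, 6, 12 and 24 h back at 18 °C, because the timing evidence is qualitative and may not transfer. With a 12 h pulse in eye discs, expect weak dsRed initially, a peak near 6 h and little after a day.
3. Shift siblings lacking hid identically to establish background.
4. If caspase is present without dsRed induction, extend recovery, since the reporter may still be accumulating.
5. If death is widespread and only survivors glow, shorten the pulse. Dying cells may have lost their signal, so do not yet record them as unresponsive.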